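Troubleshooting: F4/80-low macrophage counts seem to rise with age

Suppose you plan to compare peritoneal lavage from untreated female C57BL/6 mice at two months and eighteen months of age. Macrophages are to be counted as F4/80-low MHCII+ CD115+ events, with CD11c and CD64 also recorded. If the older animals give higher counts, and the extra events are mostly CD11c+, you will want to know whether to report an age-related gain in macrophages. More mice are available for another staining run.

Possible cause: The gate may be counting more than macrophages. In young adult mice at rest, F4/80-low MHCII+ cells bearing both CD115 and CD11c include monocyte-derived macrophages and probable conventional dendritic cells (cDCs). A rise in the combined number cannot show which component changed.

What will not help: CD64 does not divide these cells. Gating away CD11c+ events is also wrong, since real macrophages go with them.

Remedy: Repeat the run with intracellular RELMα, which in young mice distinguishes the double positives that are strongly CCR2-dependent and thus monocyte-derived.

1. Label fresh lavage with viability dye and surface antibodies.
2. Fix and permeabilize the cells, then add anti-RELMα. Establish the cutoff with a fluorescence-minus-one sample.
3. Gate out dead cells, T cells, B cells, neutrophils and eosinophils before selecting the F4/80-low MHCII+ population.
4. Tally CD115+ CD11c− macrophages and CD115− CD11c+ cDCs from their surface staining.
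5. Separate CD115+ CD11c+ events into RELMα+ and RELMα− fractions.
6. For the young group, include the positive fraction in the macrophage total and enter the negative fraction separately as probable cDCs. That name is provisional, as cells newly derived from RELMα-negative monocytes could fall here too.
7. For the old group, tabulate the same fractions under their marker names. The lineage assignment comes from resting young adult C57BL/6 females and is not established in aged animals.

Check: Compare the ages using CD115+ CD11c− cells plus RELMα+ double positives. Then repeat the comparison with the RELMα− double positives added.

Decision: If the increase appears in both comparisons, it does not depend on the origin of the negative cells, and you can report it with the gates stated. If it appears only when they are included, report an increase in RELMα− CD115+ CD11c+ cells and keep it out of your claim about macrophages.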